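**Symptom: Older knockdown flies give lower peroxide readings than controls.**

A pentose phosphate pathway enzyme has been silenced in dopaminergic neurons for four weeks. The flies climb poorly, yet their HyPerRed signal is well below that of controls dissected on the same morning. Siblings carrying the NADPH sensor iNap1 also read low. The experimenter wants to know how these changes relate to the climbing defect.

Such readings can arise when chronic metabolic disruption extinguishes both sensors faster than ageing does. Genuine stress should move them in opposite directions. This loss is sparsely documented, so check it directly. For each genotype and age, compare fluorescence with sensorless brains, then apply an oxidant to permeabilized tissue. HyPerRed should rise, and iNap1 excited at 405 nm should fall. Drop comparisons wherever a group is invisible or unresponsive, and list dark samples by genotype as unmeasurable. Assess damage at four weeks by staining for 4-hydroxynonenal relative to N-cadherin.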